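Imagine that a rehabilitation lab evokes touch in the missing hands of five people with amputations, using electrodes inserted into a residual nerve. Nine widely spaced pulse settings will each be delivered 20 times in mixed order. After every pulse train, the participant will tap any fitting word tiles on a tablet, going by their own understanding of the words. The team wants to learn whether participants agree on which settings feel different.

Each tap adds a count to one word's column, and people receiving the same stimulation choose different tiles. A shared change therefore lands in different columns of their tables.

**1. Why does correlating the tables fall short, even after subtracting word baselines?**

Correlation pairs each word with itself. If one person moves from "thumping" to "vibrating" where another moves from "twitching" to "prickling," it misses their common boundary. Subtraction shifts values within columns and never between them.

**2. What should the team calculate?**

Convert counts to proportions of felt trials, dropping settings unfelt over a quarter of the time. Within each person, find the Euclidean distance between every two settings by summing the squared differences across words and taking the square root. Nine settings yield 36 distances, excluding the diagonal. Calculate Pearson's r between participants' lists.

**3. What would a high correlation justify?**

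It would show coarse agreement on where sensation changes, since a single sharp boundary may supply much of it. Shuffle setting labels within clusters, and claim finer agreement if distances beat both chance and word correlations there.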